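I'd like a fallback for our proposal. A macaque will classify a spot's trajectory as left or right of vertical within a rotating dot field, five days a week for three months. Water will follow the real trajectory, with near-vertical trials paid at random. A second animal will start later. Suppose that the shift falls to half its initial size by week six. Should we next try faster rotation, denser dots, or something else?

An effect that fades with rewarded practice should make you ask whether the subject profits from its fading. Systematic mistakes are the easiest kind to learn around, because one standing adjustment per situation fixes them.

For your macaque, each rotation direction produces surplus errors on one side, and moving its criterion recovers the water. The shift would look like a weakening illusion even if the spot appeared just as deflected. A stronger background would probably buy only temporary relief, since it also makes compensation more profitable. Switching near-vertical trials from random payment to always or never paying leaves the surplus errors elsewhere untouched.

Change what counts as correct. Train to unbiased performance without rotation, keep those trials mixed in as the zero point, and estimate online a perceptual shift for each rotation, alongside one decision bias for the whole task. Use priors from early sessions, update every trial, and divide rewarded "left" from rewarded "right" at the perceptual estimate only.

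Apply this to the second animal from its first rotating trial, as the first animal's learned correction would be read as perception. The daily estimates should then hold level, although evidence from animals is still thin. Since neither has started, I would make this the main plan for both.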